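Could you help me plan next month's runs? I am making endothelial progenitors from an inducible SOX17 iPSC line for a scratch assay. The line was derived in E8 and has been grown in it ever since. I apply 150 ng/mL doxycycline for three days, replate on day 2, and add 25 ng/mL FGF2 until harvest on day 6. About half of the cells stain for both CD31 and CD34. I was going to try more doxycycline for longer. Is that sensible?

The usual response to low purity is to strengthen the induction, and its flaw is that it overlooks how the cells were grown beforehand. Cultures maintained in an albumin-containing medium such as mTeSR1 may stall near 60% and benefit from several passages in E8. Your line has always lived in E8, so that concern does not apply. Go ahead with your plan, because your dose is low and your exposure is short.

1. Split one starting culture among 150, 500 and 1,000 ng/mL doxycycline, each given for three or five days in Advanced DMEM/F12 with GlutaMAX and ascorbic acid.
2. Keep the day 2 replating at lower density and the 25 ng/mL FGF2, which is already about where the benefit plateaus.
3. Include wells without doxycycline and wells without FGF2.
4. Read CD31/CD34 co-staining and VE-cadherin on days 5–8.

Expect to need at least 500 ng/mL for four to five days. Choose the lowest dose and the harvest day that give your best purity, and confirm them in a fresh run.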